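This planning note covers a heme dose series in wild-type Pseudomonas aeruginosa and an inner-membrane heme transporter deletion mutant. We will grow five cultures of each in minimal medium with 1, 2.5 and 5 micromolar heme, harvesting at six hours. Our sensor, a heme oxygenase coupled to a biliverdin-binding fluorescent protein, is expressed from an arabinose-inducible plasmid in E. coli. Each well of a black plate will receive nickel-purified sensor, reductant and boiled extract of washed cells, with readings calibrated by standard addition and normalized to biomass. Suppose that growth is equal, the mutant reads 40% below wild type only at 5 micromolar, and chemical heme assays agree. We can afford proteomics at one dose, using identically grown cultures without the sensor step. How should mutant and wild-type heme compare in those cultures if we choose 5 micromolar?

The prediction depends on whether the 40% deficit belongs to the cultures or was created by measuring them.

A heme oxygenase sensor expressed inside Pseudomonas could consume heme and exaggerate a transport defect, so removing it might erase the difference. Here, however, the sensor is made in E. coli, purified and added to boiled extract. The Pseudomonas cells never encounter the sensor, plasmid or arabinose, and omitting a step performed after harvest cannot change what they contained.

Endogenous biliverdin, fluorescent pigments or quenching could make the extracts read differently despite equal heme. Standard addition corrects differences in sensor response, and the agreeing chemical assays rule out background fluorescence as the explanation. Equal growth and biomass normalization likewise dispose of a simple difference in the amount of material.

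Heme stuck to the surface or held in the periplasm could contribute to both assays. Washing reduces the former, while periplasmic accumulation in an inner-membrane transport mutant would tend to hide a cytoplasmic deficit. The figure therefore describes total cell-associated heme, but that quantity should reproduce regardless of its location.

The absence of a difference at 1 and 2.5 micromolar is no contradiction. Endogenous synthesis or another uptake route could keep the strains level at low supply, with the transporter's contribution emerging only at the highest dose. Whatever the mechanism, the proteomics cultures will share the same medium, dose and six-hour harvest.

The mutant should therefore contain about 40% less heme per unit biomass than wild type at 5 micromolar, and that is the dose to choose for proteomics. Confidence is high, with the exact size subject to ordinary variation between cultures.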